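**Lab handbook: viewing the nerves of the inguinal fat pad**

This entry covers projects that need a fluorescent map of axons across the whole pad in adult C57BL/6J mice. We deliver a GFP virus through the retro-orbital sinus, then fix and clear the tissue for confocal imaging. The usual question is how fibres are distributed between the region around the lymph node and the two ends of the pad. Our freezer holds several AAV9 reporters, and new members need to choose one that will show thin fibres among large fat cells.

Thin axons among fat cells invite a neuron-specific promoter, but with systemic AAV9 in this pad, hSyn1 can remove most of the axonal signal along with the background. The few fibres it labels tend to lack both tyrosine hydroxylase (TH) and CGRP. Abundant endogenous synapsin is no guarantee that the promoter fragment will work, and anti-GFP antibody does not repair the loss.

1. **Take the EF1α vector.** This choice matters most. It reaches TH and CGRP axons across the pad, whereas CAG reaches both but buries them in more adipocyte signal.
2. **Use AAV9, or PHP.S if ganglia also matter.** PHP.S labels dorsal root ganglia better, and AAVrg is another option. By this route, AAV1 and AAV5 label little, MaCPNS1 marks only large bundles, and MaCPNS2 misses TH fibres.
3. **Give 1e12 vector genomes (vg) retro-orbitally and harvest at four weeks.** Expression needs time to build. Inject littermates with saline so that you can recognise autofluorescence.
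4. **Stain for GFP, TH and CGRP together.** The antibodies supply the identity that the promoter cannot. Record fibres as TH-positive rather than sympathetic, since some sensory neurons express TH.
5. **Trace away from fluorescent cells.** Their signal would otherwise be counted as nerve.
6. **Pilot before mapping.** Score the reporter-positive share of each class in bundles, along vessels and in parenchyma. Rank vectors by coverage before background, and change promoter or capsid if a class is missing. Our guidance is qualitative and experience differs between labs, so verify it yourself, in both sexes if you use both.
7. **Use Cre to narrow expression.** For sensory fibres, inject about 3e11 vg of Cre-dependent PHP.S with a ubiquitous promoter into the pad of Nav1.8-Cre mice. Local delivery limits spread, but plan on roughly 30% coverage of the targeted axonal area. Cre-negative controls and inspection of adipocytes reveal leak.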